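A strong effect in one component can disappear once it is totalled with others. In nematodes kept warm, for example, diet chiefly changes mortality in early adulthood. A survival test covering the whole lifespan may find nothing, because deaths later on wash out the difference.

Something similar probably happens in enzyme kinetics. A fluorescent ATP analog gains brightness when its enzyme changes shape and loses it when the product departs. If these nearly coincide, the instrument records only their net effect, and the step seems absent.

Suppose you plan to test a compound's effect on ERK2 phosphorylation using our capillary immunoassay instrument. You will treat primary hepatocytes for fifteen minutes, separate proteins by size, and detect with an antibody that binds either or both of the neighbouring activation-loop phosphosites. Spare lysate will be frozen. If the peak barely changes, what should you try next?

Before raising the dose, remember that this peak is itself a total. Doubly phosphorylated ERK2 could be falling, like early worm mortality, while singly phosphorylated ERK2 makes up the difference, like the late deaths. We can only suspect this for your compound, but it could lead you to discard an effective inhibitor. Unlike survival records, the peak cannot be rescued by different statistics.

A steady signal from such an antibody need not mean that the cells resist the drug, so bring us that antibody and 100–200 µg of each lysate. We will digest with both sites kept together, add equal heavy standards for each form, and capture the peptides on your antibody. We will then measure each against its standard by mass spectrometry, correcting for total ERK2. If the response was masked, the double form should fall while the single form rises.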